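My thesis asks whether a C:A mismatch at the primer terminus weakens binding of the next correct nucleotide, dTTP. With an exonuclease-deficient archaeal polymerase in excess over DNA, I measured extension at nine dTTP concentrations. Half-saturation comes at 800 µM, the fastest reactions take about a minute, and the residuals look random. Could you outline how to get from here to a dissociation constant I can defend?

Each of your rates arises from dTTP docking, the fingers closing and the bond forming, so anything that speeds bond formation at high dTTP also shapes the curve. If a second, loosely bound nucleotide does that, half-saturation can fall at several to roughly ten times the net Kd, despite fast release and random residuals. You therefore need an observation of binding that does not depend on product.

Attach a fingers-domain fluorophore and verify that activity and fidelity survive. Assemble the enzyme with excess mismatched DNA carrying a dideoxy primer, a safer block than a nonhydrolyzable nucleotide. Add dTTP stepwise from low micromolar levels, correct for dilution and inner-filter absorption, and fit the net Kd. This is the measurement your thesis most needs.

Next, follow binding by stopped-flow from tens of micromolar to several millimolar, with free magnesium fixed. Fit kobs = kclose[dTTP]/(Kground + [dTTP]) + kopen to obtain the initial docking constant and the closing and opening rates. Measure release by mixing the bound complex with excess unlabelled polymerase on extendable DNA. Check that release agrees with kopen and that Kground/(1 + kclose/kopen) reproduces your titration.

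Then restore the 3′-OH, since its absence can alter closure. Run the same series until extension finishes, alongside quench reactions in identical conditions.

Fit all the raw traces together by numerical integration, linking constants across primers only where justified. Add steps only when simpler schemes fail. More conformations at equilibrium will not explain a persistent gap, so try a branch in which another dTTP activates chemistry. Examine confidence contours for each parameter, and compute the branch's fraction of total flux at cellular and millimolar dTTP. Treat it as a hypothesis, because its support is a kinetic fit for a single enzyme and mispair.

Give ground-state Kd, net Kd and the rate midpoint separately, each with its primer. Until then, call 800 µM a Km.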